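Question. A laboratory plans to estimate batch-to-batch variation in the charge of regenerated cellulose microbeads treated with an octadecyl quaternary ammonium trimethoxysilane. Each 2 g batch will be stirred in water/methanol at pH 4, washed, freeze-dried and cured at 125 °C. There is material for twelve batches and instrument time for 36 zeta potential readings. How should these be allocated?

Model answer. Every replicate passes through a wash before its coating is secured. A step that removes unfixed reagent can reduce all samples to the same baseline, and replication will then make failure look like precision. If these beads shed their silane, the laboratory could report excellent consistency for bare cellulose.

Cellulose nanofibrils handled this way at pH 4 keep almost no silane. They acquire wash-resistant charge near pH 8, probably through condensation before washing, although aggregates also form. Beads may differ, so spend three batches finding out: one untreated, one at pH 4 and one at pH 8. Give the silane two hours of hydrolysis and 24 hours with the beads at room temperature.

After curing and ethanol washing, read each in triplicate and inspect for aggregates. Commit the remaining nine independent batches, at three readings each, only to a condition that turns the beads positive.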